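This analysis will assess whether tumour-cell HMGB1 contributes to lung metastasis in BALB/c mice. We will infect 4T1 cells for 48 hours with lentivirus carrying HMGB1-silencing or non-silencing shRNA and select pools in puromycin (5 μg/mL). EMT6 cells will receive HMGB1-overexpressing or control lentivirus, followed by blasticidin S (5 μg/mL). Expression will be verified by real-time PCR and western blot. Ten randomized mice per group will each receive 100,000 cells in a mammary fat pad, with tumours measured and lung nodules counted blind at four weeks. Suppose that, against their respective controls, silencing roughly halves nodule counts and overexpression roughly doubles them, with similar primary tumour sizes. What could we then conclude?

Each cell experiences viral entry, integration and days of antibiotic selection, then recovers, expands and spends four weeks in a mouse. That treatment could alter its division rate, but its control goes through the same steps, and pooling averages out integration sites. A growth difference large enough to shift metastasis twofold should also show in the primary tumours, which are similar. I would dismiss this explanation.

Once injected, the cell is free of selection and could lose construct expression. That would generally shrink the differences rather than create them, and a blot of the final tumours would check it.

The hairpin could also silence an unintended gene. However, that would not explain the opposite result from overexpression in a second line, so two unrelated artefacts would have to agree. A second hairpin or a rescue would strengthen the case, but the present reading does not hinge on it.

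You could reasonably conclude that tumour-cell HMGB1 promotes spontaneous lung metastasis in these two BALB/c models, without a corresponding change in primary tumour size. The experiment leaves open which metastatic step is affected and whether HMGB1 acts inside the cell or after release, since both pools are altered.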